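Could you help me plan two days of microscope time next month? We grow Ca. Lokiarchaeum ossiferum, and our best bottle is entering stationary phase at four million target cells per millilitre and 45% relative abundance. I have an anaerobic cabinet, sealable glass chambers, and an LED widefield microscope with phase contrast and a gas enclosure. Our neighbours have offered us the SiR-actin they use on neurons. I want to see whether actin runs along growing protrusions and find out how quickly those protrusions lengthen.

How well a probe stains eukaryotic actin does not tell you how well it will stain Lokiarchaeum. SiR-actin is very faint in this organism, as is FastAct_X, while the original FastAct reveals bodies and active protrusions. Different affinities for the divergent actin may explain this, although uptake has not been ruled out.

1. Order SPY650-FastAct and check that the name has no X suffix. This choice matters most.
2. Use the bottle you describe. Its growth phase is suitable, and it exceeds the required million target cells per millilitre and 20% abundance. Recheck it on the day, and reserve some culture unstained.
3. In the cabinet, add 1 µl of stock per millilitre of culture, then load and seal the chambers. Use bare glass, because poly-L-lysine slows protrusions and migration.
4. Allow at least three hours for staining. This dose and time are workable but not optimised, and shorter incubations are unvalidated.
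5. Film near 22 °C under anoxic gas, taking a 50 ms exposure at 640 nm every 10–30 seconds.
6. Film the unstained sample by phase contrast under matching conditions. These movies supply your native growth rate, because the probe cuts extension speed by roughly half. That figure rests on little data, so determine your own.
7. Register each movie on the cell body and make kymographs along the protrusions. Speed is the change in length divided by the time taken. Give the unstained speed as your result, with the stained-to-unstained ratio alongside it.
8. Confirm that unstained cells and the bacteria in the stained chamber are dark. Then treat separate aliquots with swinholide A. About 50 ng/ml should halt protrusion growth and migration, and 100–250 ng/ml should dim the fluorescence without erasing it. Skip cytochalasin B, which does little to these cells even at high doses.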